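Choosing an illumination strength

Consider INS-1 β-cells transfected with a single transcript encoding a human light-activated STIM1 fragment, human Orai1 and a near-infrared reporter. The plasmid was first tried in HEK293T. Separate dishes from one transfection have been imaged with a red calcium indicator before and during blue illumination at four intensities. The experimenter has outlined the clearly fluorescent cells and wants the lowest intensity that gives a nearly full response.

An ordinary light dose-response analysis is appropriate. Choosing clearly fluorescent cells can mislead when a STIM1 actuator must use endogenous Orai, because responses can then shrink as expression rises. That behavior is known from one β-cell line, and success in HEK293T does not exclude it. Here, however, the transcript also supplies the matching channel, which makes responses largely independent of expression. The existing outlines can be used.

Subtract background and take each cell's mean signal before blue illumination as F0. Calculate (F − F0)/F0 at one fixed time, starting near 100 seconds and adjusting to suit the traces. Apply the same reporter threshold to every dish, and retain outlined cells that fail to respond, since failure under weak light is part of the curve.

Average the cells within each dish and plot those means against intensity. Choose the lowest intensity whose response lies close to the plateau. If the curve is still climbing at the highest setting, extend the range. Repeat with independent transfections to establish how reproducible the choice is.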